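A step that leaves material behind biases a measurement whenever some of the target is concentrated in that material.

Particles of the immune protein BAFF, mixed with a soluble receptor, precipitate on ice for unknown reasons. Spinning cold and keeping the liquid therefore discards nearly all the complex, although the pellet would dissolve again at room temperature.

Crabs store a molting hormone in small regions of a fragile organ. Dissection easily loses those regions, so the hormone seems to have been released, while an evenly distributed control peptide barely changes. In both cases, the missing material is unlike what was kept.

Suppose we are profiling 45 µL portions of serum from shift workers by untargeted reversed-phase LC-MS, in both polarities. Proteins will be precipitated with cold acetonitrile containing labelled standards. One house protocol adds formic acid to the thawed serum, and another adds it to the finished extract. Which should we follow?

Both protocols discard a solid that may hold part of the target. Like the cold BAFF pellet, precipitated serum protein probably carries wanted material, here hydrophobic metabolites bound to carriers. Like the crab control, the standards may miss the loss, having had no time to bind. Expect the second protocol to give weaker, more variable peaks.

Follow the first. Acid pretreatment raises signal in both polarities and improves reproducibility mainly in positive mode, possibly by freeing bound metabolites. Acid in the finished extract does not recover the signal.

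1. Add 5 µL of 10% aqueous formic acid to 45 µL of serum, giving 1% by volume. Lower concentrations fall short.
2. Vortex for 30 seconds and hold on ice for a short, fixed time.
3. Add 200 µL of cold acetonitrile, vortex, and chill for 30 minutes.
4. Spin at 16,000 × g for 15 minutes at 4 °C and collect the supernatant, treating blanks and pooled controls identically.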